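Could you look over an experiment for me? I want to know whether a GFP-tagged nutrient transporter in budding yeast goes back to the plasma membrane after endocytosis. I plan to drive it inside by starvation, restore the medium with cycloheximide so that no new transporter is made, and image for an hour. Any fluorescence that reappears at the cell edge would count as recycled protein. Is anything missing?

You need a culture without the drug. Recycling is generally assumed to carry on in cycloheximide, yet 0.1 mg/ml prevents detectable return of plasmid-expressed Fur4-GFP, the uracil permease, in starved and refed *vps37Δ* yeast. The reason is unknown, and your transporter may or may not share this sensitivity. As planned, a dark cell edge would be uninterpretable.

Put the transporter under a repressible promoter in a strain that recycles it. Express it, switch the promoter off, and internalize it. Then divide the culture and image recovery for an hour, with cycloheximide in only one half. Take a non-recycling strain through the same steps to reveal any signal from leftover synthesis.

If nothing returns in either half, you have learned nothing about the drug and need another strain or other conditions. Equal recovery means you can use cycloheximide for a chase, though not as a recycling block. If only the untreated half recovers, drop the drug and rely on promoter shutoff for your recycling measurements.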